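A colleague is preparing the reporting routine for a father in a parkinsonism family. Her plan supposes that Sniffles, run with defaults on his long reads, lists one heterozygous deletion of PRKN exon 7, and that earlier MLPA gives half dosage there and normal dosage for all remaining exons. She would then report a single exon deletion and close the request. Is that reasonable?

The MLPA result covers every exon, and that settles the question. With default Sniffles calls alone, I would hold the report, because its coverage filter can hide a larger deletion on the opposite allele and make a compound heterozygote resemble a carrier. But a second exon-removing deletion would have reduced dosage elsewhere or abolished the exon 7 signal. An independent assay has therefore ruled it out, and a relaxed rerun is unnecessary. She should report the heterozygous exon 7 deletion and close the request.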